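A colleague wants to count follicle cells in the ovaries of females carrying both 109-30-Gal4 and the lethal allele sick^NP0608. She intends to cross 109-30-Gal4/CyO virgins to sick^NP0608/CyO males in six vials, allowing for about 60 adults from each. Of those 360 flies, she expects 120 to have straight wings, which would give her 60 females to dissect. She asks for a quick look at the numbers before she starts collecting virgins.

She should expect few or none of those females. Her arithmetic treats the driver chromosome as neutral, but 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement sick^NP0608. The straight-winged class is exactly the one that carries both insertions, so her vials can be full of flies and still give her nothing to dissect.

Two checks belong ahead of any such calculation. The first is to find the driver's host gene and ask whether the other chromosome affects it. Here the site is known. For an unmapped driver, splinkerette PCR is workable: cut genomic DNA with BstYI, ligate adaptors, amplify in two rounds and sequence. An independent Gal4 insertion in that gene with matching expression would support the assignment.

The second is a small cross of the balanced stocks, scored by wing shape. A fully viable class would be missing from n adults with probability (2/3)^n, so she should count until that is small. About a third with straight wings justifies the usual yield, a clearly lower share of healthy flies means sizing from that share, and none means redesigning. Survivors also need examining for fertility and other defects.

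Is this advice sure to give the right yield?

Not to the last fly. The failure to complement has been reported only briefly, and survivors are not excluded. A small cross would let her check her own stocks. The cause is also unsettled, since the driver may impair *sick* or the chromosomes may share a lethal elsewhere, but both possibilities predict the same shortage.

If her aim is to learn what losing *sick* does to follicle cells, a workable route is RNAi, limited by temperature-sensitive Gal80 or to marked clones, with the same driver in her controls. She should drop the six-vial collection, budget about zero adults with both insertions, and build the experiment around the knockdown.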